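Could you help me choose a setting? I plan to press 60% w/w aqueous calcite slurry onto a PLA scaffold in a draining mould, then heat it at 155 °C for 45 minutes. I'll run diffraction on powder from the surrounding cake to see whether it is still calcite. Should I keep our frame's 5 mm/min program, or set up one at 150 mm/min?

Your mould lets liquid out while you push particles in. In such arrangements, a slow stroke probably gives the suspension time to stiffen before it enters the pores. With this slurry, 5 mm/min leaves a scarce coating, so a study of coverage would call for 100–200 mm/min.

However, your sample comes from the cake outside the scaffold. There will be plenty of that however poorly the pores fill, and its crystal form doesn't depend on how much powder went inside. The faster program would cost you a spare scaffold to check overshoot without changing the answer. Keep 5 mm/min, heat as planned, and compare the pattern with that of the starting powder.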